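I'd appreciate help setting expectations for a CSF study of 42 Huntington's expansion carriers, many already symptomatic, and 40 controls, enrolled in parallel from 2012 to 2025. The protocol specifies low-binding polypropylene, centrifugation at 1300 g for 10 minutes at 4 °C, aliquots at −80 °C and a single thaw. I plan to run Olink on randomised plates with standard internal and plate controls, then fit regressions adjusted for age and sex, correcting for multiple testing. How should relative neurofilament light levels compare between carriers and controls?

Neurofilament light enters CSF when axons are damaged, and Olink reports its relative abundance on a log2 scale. In Huntington's disease it rises before symptoms and is higher still in manifest disease.

Could up to 13 years of storage distort the comparison? That would take substantial change falling unevenly on the groups. Neurofilament light is very stable at −80 °C, you thaw only once, and parallel enrolment gives both groups similar storage times.

Expect clearly higher levels in carriers, roughly severalfold, or about one to two or more NPX units. The difference should comfortably survive age and sex adjustment and multiple-testing correction, although carriers far from onset may overlap with controls.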